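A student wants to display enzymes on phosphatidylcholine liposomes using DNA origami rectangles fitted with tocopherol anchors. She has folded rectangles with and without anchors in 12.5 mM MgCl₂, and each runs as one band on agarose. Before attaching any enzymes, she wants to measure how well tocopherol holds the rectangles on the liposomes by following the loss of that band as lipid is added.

She should remove magnesium from the rectangles, liposomes, gel and running buffer, and stabilize the sample with about 500 mM NaCl.

**Question 1. Why not keep the folding buffer and just add salt?**

Magnesium can link DNA to lipid headgroups, so rectangles may leave the free band without help from tocopherol. Added sodium may oppose this in the tube, but it disperses after loading. Magnesium from the running buffer could then restore adsorption and inflate the apparent anchoring.

**Question 2. What should she do at the bench?**

She exchanges the rectangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, on a prerinsed 100 kDa filter. She uses five 400 µL washes at 1,500 × g for about two minutes each, since dilution can leave millimolar magnesium. She confirms folding by atomic force or electron microscopy and prepares liposomes in the same buffer.

Next she incubates 2–5 nM origami with 0, 10, 25, 50, 250 and 500 µM lipid for an hour at room temperature, or longer if binding is still rising. Anchor-free controls receive 0 and 500 µM lipid.

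She casts and runs 1.5% agarose in magnesium-free 0.5× TAE, at about 65 V for 90 minutes in an ice-water bath. The bound fraction is 1 − I/I₀, where I is the free-band intensity and I₀ is its value without lipid.

**Question 3. When can she believe the answer?**

The evidence is qualitative and labs report mixed outcomes, so she must validate her own anchor and lipid. Anchor-free rectangles must remain unshifted at 500 µM, and anchored ones must give a defined band that shifts progressively. Repeating the anchor-free control with 10 mM MgCl₂ throughout estimates the artifact. If the rectangles deteriorate, she tries more NaCl, then the least magnesium that preserves them, repeating the control each time.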